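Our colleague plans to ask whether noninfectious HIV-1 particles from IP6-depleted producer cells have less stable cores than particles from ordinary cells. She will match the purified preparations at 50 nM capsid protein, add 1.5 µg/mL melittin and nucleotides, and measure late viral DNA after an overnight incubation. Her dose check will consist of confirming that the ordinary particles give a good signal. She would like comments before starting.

The dose check needs a second arm. At 1.5 µg/mL she is in the range, under about 2.5 µg/mL, where late DNA can appear without added IP6. A good signal would therefore leave her unable to say whether the assay reports capsid stability.

She should first test the ordinary particles at 1, 1.5, 2.5 and 10 µg/mL melittin, both with 40 µM IP6 and without it, and measure late products by qPCR. A tube without melittin belongs in the run, as does a tube without dNTPs to expose plasmid carryover.

If omitting IP6 clearly reduces DNA at 1.5 µg/mL and the supplemented yield is strong, she can keep her dose. If it makes little difference, 10 µg/mL is the first alternative to examine. If dependence is weak there too, she should recheck the particle concentration and melittin lot and titrate further.

I would approve the producer-cell comparison once a dose passes, with both preparations assayed in the presence and absence of IP6.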